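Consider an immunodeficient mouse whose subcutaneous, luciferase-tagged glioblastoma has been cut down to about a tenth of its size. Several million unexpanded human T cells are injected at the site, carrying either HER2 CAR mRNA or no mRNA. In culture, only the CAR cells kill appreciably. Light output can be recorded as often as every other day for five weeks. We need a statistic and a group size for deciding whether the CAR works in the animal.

The telling detail is that millions of unexpanded donor cells sit directly on very little tumor. In these conditions, cells with no CAR can clear roughly 80–100% of tumors, perhaps through alloreactivity or sheer local numbers.

To see what remains measurable, take light output B as proportional to living tumor and write a simple model:

d(ln B)/dt = g − m(t) − c(t).

Here g is growth, m is CAR-independent killing, and c is CAR killing. The term c acts over about days 2–8 and fades with receptor expression. The term m becomes substantial around day 8 and can finish off the remnant alone.

Late remission therefore approaches its ceiling in either arm. For rates p₁ and p₂, 80% power at two-sided 5% significance requires 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² animals per arm. Inserting 0.95 and 0.85 gives about 140, assuming any late advantage exists.

Now integrate only to an early time T, while m is small:

Y = ln B(T) − ln B(0) ≈ gT − ∫c(t)dt.

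Subtracting mean Y for CAR cells from mean Y for same-donor mock cells cancels growth and leaves cumulative CAR killing. That makes Y the primary endpoint, with remission secondary. If Y has standard deviation σ and the difference sought is Δ, each arm needs about 16(σ/Δ)² + 1 mice, or nine when Δ = 1.5σ.

The procedure follows from the assumptions.

1. Make starting burdens comparable with a postoperative imaging cutoff.
2. Consider five days of expansion to lessen background clearance and graft-versus-host disease.
3. Pilot each donor for σ, CAR lifetime and onset of mock regression, then fix T. Support is limited, and the window is established only for two doses of expanded cells.
4. Image at baseline and every two days through day 8.
5. Include saline and irrelevant-CAR arms, and require early separation from both T cell controls.

Do not assume this background rate for intracranial or bulky tumors, systemic dosing, or immunocompetent hosts.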